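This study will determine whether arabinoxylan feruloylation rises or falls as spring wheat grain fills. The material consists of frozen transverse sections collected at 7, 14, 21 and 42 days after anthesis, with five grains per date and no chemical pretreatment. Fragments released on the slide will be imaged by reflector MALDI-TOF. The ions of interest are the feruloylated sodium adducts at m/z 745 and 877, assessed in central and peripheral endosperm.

**Digestion.** All dates will receive GH11 xylanase together with CE6 acetylxylan esterase, previously checked for sparing ferulate. Without the esterase, the heavy acetylation of young grain produces ions at 743 and 875 whose unresolved M+2 isotopes can outweigh the targets, inflating early values and concealing a rise.

Desalted enzymes will be sprayed at 0.3 µL/mm², with xylanase at 5 U/mL, and left for three hours at 40 °C under saturated humidity. The esterase dose must abolish the 42 Da ladders at day 7. Serial sections digested without esterase will document acetylation at each date, since intermediate stages are poorly characterized.

**Acceptance.** Images will qualify when 743 and 875 are undetectable and both targets remain. Otherwise, the calculated M+2 contribution, roughly a tenth of the parent peak, will be deducted and small residuals flagged as uncertain.

**Outcome.** Images will be normalized to uniformly sprayed xyloglucan heptasaccharide, because young tissue can respond many times more strongly. Each region's feruloylated-to-nonferuloylated ratio will be compared across dates as a relative index.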